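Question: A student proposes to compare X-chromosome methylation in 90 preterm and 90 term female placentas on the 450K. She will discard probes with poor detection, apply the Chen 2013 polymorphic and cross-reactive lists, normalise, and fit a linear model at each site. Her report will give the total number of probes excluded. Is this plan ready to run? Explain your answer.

Model answer: The plan draws conclusions about one subset but monitors its cleaning only through a grand total. When an exclusion step has no information about a subset, it leaves that subset untouched, and plentiful removals elsewhere conceal the fact.

The subset here is the X. Autosomal removals will make the total look healthy, and even the X will shrink, because the cross-reactive list covers both sex chromosomes. Yet the Chen polymorphic list contains no X or Y probes, probably a consequence of the reference version used. The student would believe that variant-affected sites were gone, and might attribute genetic differences to prematurity.

The plan therefore needs revision. Coverage of the sex chromosomes differs between polymorphism lists and cannot be inferred from array-wide losses. She should count each list's entries by chromosome separately, then adopt a recent annotation with demonstrated X coverage. With a minor allele frequency cutoff of 1%, about 150–180 of the 11,232 X probes should be flagged. Her report should give the reference version, cutoff and removals per chromosome at each step.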